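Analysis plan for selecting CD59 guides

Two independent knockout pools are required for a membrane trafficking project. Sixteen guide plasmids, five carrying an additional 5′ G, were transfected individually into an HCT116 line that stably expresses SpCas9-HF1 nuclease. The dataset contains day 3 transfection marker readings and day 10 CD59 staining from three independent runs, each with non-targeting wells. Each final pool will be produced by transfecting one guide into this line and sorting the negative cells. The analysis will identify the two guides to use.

Guides will be selected by their individual knockout activity. That criterion would be unsafe if the pools were to be made with paired D10A nickases, since guides that perform poorly with a high-specificity nuclease can be effective in nickase pairs. Here, the screen and the final pools share one nuclease-expressing line and use one guide at a time. The existing data thus measure the intended editor, and a conventional ranking is appropriate.

1. Events will be gated on live single cells. The CD59-negative gate will be set from unstained and non-targeting samples and held fixed within each run. Wells in which transfection failed will be flagged for repetition before any ranking is viewed.

2. Background will be the mean CD59-negative fraction in the non-targeting wells of the same run. Each well's score will equal (CD59-negative fraction − background) / transfected fraction.

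3. Guides will be ordered by mean score, with all three values and their standard deviation reported. Differences comparable to the variation between runs will be treated as ties.

4. Guides clearly below the leaders will be removed. An additional 5′ G can reduce HF1 activity, but any such reduction would also apply when the pools are made. Those five guides will therefore receive neither an allowance nor a penalty.

5. The four leading guides will be transfected again at equal total DNA. Amplicons spanning each cut will be sequenced to confirm that protein loss is accompanied by indels at the intended site.

6. The two best reproducible guides with nonoverlapping targets will be selected, with ties resolved by predicted off-targets. Using distinct targets makes it less likely that a phenotype shared by both pools arises from an unintended edit.

After sorting and expansion, both pools will be stained again to verify that they remain CD59-negative before trafficking assays begin.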